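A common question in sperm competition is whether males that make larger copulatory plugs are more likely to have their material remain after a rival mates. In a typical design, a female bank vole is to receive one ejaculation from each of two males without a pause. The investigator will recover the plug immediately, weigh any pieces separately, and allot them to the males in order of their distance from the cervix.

The important detail is that two males ejaculate before anything is weighed. On this schedule, about one bank vole plug in four contains material from both, and the others contain only the second male's. When a mixed plug divides, the rear piece is the second male's, but the cervical piece contains protein from each. Allotting by position thus gives the first male some of his rival's material. An intact plug can also have two contributors.

**Establish origin.** For at least 40 days, feed one male a diet with half its lysine labelled with carbon-13, and his rival the unlabelled equivalent. Verify full labelling in single matings. Digest both ends of each plug or piece with trypsin, and obtain the heavy (H) and light (L) mass spectrometric signals of an abundant single-lysine plug peptide. Calculate the labelled male's share as H / [0.5(H + L)], and compare other peptides. This share applies to the sampled protein and cannot apportion the plug's weight.

**Sort the records.** One serviceable policy, without any claim to be the best, is to assign single-origin plugs directly and treat both males' masses as missing for mixed plugs. Report the number of mixed plugs and keep them when analysing retention.

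**Estimate size separately.** Heavier seminal vesicles go with heavier plugs. Confirm this in your animals, using single matings after at least seven days' rest, and then use gland mass as an index. Neither measurement reconstructs a contribution to a mixed plug.

**If the males are unlabelled,** begin by analysing the data with split plugs assigned by position and again without them. This screen may not remove the error, and it overlooks intact mixtures. State the exclusions, present retention as provisional, and move to labelling or single matings if the answers conflict.

Because the present question turns on retention, label the males from the outset and relate confirmed first-male retention to the validated gland index.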